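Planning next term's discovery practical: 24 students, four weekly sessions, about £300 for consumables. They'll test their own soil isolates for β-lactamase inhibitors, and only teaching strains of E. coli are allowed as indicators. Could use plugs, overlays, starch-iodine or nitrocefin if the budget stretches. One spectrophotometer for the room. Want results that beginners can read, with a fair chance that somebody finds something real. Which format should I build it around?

Build it around agar plugs on paired plates, with and without ampicillin (start at 50 to 100 µg/mL), seeded with K-12 carrying pBR322. A zone only on ampicillin is easy to read and suggests an inhibitor.

Plate dried soil on actinomycete agar in week one, streak isolates densely in week two, transfer about six plugs per student in week three, and read in week four. Have the assay plates refrigerated after overnight incubation.

Allow roughly £200 for plates, media and controls, and any remainder for nitrocefin to check hits by eye. Starch-iodine is cheaper but fussier.

Real hits are uncommon, so include coded Streptomyces clavuligerus plugs if permitted, or clavulanate discs. Pilot the plates with diluted clavulanate and choose the highest ampicillin concentration that still gives an even lawn, since too little may hide weak producers even when strong controls work. Count ordinary antibiotic zones as finds too.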